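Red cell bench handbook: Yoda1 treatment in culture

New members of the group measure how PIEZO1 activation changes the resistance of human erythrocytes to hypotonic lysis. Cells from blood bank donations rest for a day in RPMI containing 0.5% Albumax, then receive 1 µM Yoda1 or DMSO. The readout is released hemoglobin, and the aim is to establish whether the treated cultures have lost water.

1. Dose early and collect after 0.5, 3, 6 and 24 hours at 37 °C. The last two collections matter most, because water loss in this medium becomes measurable at around 6 hours. Curves normally match DMSO for the first 3 hours or so.
2. Prepare DMSO cultures for every donation and collection, since incubation alone can alter fragility.
3. Give another aliquot 1 µM Yoda1 in buffered saline containing 2 mM calcium. It should respond within 30 minutes, which verifies the reagent. Do not borrow that short incubation for cultures, where low calcium probably slows potassium loss.
4. Mix 10 µL of cells into 250 µL of graded hypotonic saline, centrifuge after 5 minutes, and measure supernatant absorbance at 415 nm to quantify lysis.
5. Fit four-parameter sigmoids and subtract the DMSO midpoint from the Yoda1 midpoint. Dehydrated cells tolerate lower tonicity, so expect negative differences late. If the saline aliquot also fails to shift, troubleshoot the drug and assay.
6. Add collections around the onset you observe, because this schedule has limited supporting evidence.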